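Dear Ines,

To give yeast extra copies of a repeated gene, geneticists nick the DNA on both sides of the repeats. Two strong nicks can add fewer copies than a strong one paired with a weaker one, possibly because simultaneous breaks spoil the repair that adds them.

Chemists meet something similar when they tag ketones in river organic matter by turning them into amines. Tagging improves with reagent dose and then declines, until a large excess does little better than an underdose. Nobody knows why. In both cases, the yield peaks before the treatment reaches full strength.

Now to your plan.

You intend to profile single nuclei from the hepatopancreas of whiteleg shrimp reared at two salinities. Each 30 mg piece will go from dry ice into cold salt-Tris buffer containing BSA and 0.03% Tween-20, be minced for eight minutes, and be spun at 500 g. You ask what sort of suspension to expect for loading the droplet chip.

You are applying a disruptive treatment at full customary strength, with nothing milder beside it. Once such a treatment has done its useful work, any more may subtract from the product. Your detergent and long mincing correspond to the second strong nick or the surplus reagent, and intact nuclei to the yield. Expect badly degraded nuclei, which you might blame on your freezing.

The match is imperfect, because those examples favour a moderate dose, whereas here the advice is to use none. Frozen shrimp hepatopancreas releases its nuclei just by thawing in the buffer, so Tween probably attacks nuclei that are already bare. The evidence is qualitative, but the damage can make them unusable.

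Leave out the Tween, and allow no lysis incubation. Thaw each piece in 1 mL of buffer on ice, mince for one minute, and pipette for 30 seconds each with a P1000 and a P200. Strain through 40 µm and then 20 µm, and check a stained trial preparation for smooth outlines before using your salinity samples.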